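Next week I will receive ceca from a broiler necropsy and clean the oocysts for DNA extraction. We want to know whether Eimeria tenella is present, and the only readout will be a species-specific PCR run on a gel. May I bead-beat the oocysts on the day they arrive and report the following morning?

Yes, that schedule works. Fresh cecal oocysts cause trouble in nuclear shotgun sequencing, where plentiful DNA can yield very few parasite reads. For that purpose you would first hold them for about five weeks in agitated 2% w/v potassium dichromate at 21 °C. Your readout is a species-specific PCR, whose primers find their target amid other DNA, and fresh material is enough for it. Break the oocysts and extract on arrival, include your usual positive and no-template controls, and report the next morning.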